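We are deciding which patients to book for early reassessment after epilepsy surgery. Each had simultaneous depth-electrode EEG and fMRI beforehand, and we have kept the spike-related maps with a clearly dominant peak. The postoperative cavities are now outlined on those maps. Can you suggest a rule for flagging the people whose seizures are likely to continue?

Overlay every significant cluster on the cavity, and flag a map only when none was resected. If the dominant peak remains but part of its cluster or a weaker cluster was removed, record "indeterminate" and schedule on clinical grounds.

Flagging every spared peak would raise false alarms, because patients often do well after losing a weaker cluster. Signal loss around electrodes may make the important region look secondary.

Support for this rule is limited and varies between laboratories. Before adopting it, check both rules against your previous patients' one-year outcomes.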